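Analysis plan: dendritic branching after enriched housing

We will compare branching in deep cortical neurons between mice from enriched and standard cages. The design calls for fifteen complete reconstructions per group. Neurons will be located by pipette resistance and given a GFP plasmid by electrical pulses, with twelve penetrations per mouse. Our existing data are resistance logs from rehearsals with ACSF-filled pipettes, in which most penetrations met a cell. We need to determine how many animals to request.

The rehearsal contact rate will not be used to estimate yield, because ACSF can support normal detection while producing no labelled neurons. All plasmid will instead be delivered in internal solution (125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP, 0.4 mM Na-GTP; pH 7.3, 290 mOsm). Operators will stop at an 8–10% resistance rise and electroporate only cells that spike, either spontaneously or in response to single 2–5 ms pulses of 10–200 nA.

Animal numbers equal cells needed ÷ (penetrations per animal × yield per penetration × usable fraction). We will assume roughly one labelled neuron per six penetrations and a usable fraction of 0.7, allowing for wrong layers and incomplete fills. Each group then requires 15 ÷ (12 × 1/6 × 0.7), or eleven mice. We will not count on any gain from spike confirmation.

Because these expectations have little independent support, three additional mice will be processed first to update both rates. If good contacts yield nothing, we will check the solution and plasmid before proceeding.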